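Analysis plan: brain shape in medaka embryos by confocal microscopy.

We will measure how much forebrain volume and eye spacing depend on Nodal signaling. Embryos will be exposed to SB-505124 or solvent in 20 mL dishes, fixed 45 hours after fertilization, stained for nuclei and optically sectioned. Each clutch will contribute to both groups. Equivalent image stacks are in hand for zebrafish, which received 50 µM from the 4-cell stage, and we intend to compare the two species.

Exposure will begin only once each medaka embryo has been confirmed by eye to be a blastula (stages 10–11, about 6–8 hours at 28 °C). Matching the zebrafish start would look consistent on paper, but medaka exposed during cleavage are expected to break apart, leaving no brain to measure. Embryos already gastrulating will also be excluded, since Nodal will have begun patterning them.

Eligible eggs, with chorions intact, will go into 7.5 µM inhibitor (15 µL of 10 mM stock per dish) or matched solvent and stay there until fixation. The chorion does not call for a higher concentration.

We will first report the fraction of dosed embryos that disintegrated. Among intact embryos, we will then verify inhibition by somite loss, severe central nervous system malformation and frequent cyclopia, and calculate treated-minus-control differences in volume and spacing within each clutch.

Because these conditions have limited support and may not be optimal for our strain, one clutch will be run in advance. Breakdown confined to treated dishes will prompt a review of staging. Mild defects will prompt a change of concentration, with the starting stage held fixed.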